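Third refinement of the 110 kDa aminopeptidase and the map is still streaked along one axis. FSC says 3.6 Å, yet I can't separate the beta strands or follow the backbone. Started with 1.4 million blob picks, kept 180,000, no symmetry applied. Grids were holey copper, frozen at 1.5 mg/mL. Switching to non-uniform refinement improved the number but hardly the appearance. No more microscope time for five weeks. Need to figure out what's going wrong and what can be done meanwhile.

This looks like preferred orientation, which a global FSC can hide. Confirm it with the angular distribution and 3DFSC or cryoSPARC's orientation diagnostics.

Your cleanup may have discarded the rare views, so go back to the 1.4 million picks and sort them by heterogeneous refinement with decoy volumes, skipping 2D selection. Train Topaz on any side views, repick, remove duplicates and trim the dominant orientations. Judge progress by strand separation. Apply symmetry only if the protein really has it. spIsoNet may reduce moderate streaking, but can't replace absent views.

Meanwhile, freeze grids with 4 to 8 mM CHAPSO at around 5 mg/mL protein, and on graphene oxide at about 0.1 mg/mL. If neither broadens the views next session, collect at 30 to 40 degrees tilt, preferably on gold foil grids.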